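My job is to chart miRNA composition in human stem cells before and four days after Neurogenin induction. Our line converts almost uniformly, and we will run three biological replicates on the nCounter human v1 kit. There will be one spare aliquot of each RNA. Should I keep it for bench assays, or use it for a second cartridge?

The obvious worry is leftover stem cells, but near-uniform conversion takes care of that. What bothers me is that two cartridges would use identical recognition chemistry. A sequence that escapes once will escape twice, and the agreement will look reassuring. Copy-number PCR does this when a variant under a primer hides one gene copy in every replicate.

For me, the hidden copy would be a major miRNA, and I would overstate all the others and crown the wrong one. The v1 kit can miss miR-124, for no established reason, even when qRT-PCR indicates that it dominates these neurons. If it made up four fifths of my pool, missing it would inflate the remaining shares fivefold.

I'll keep the aliquots for qPCR, choosing targets from what neurons should contain as well as from the count table. Alongside miR-124 I'll run miR-302a and miR-96 as anchors, wherever they are well above background. Each gives an estimate of normalised anchor counts × 2^(anchor Cq − miR-124 Cq). I'll insert their average, report their spread, and recompute all shares.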